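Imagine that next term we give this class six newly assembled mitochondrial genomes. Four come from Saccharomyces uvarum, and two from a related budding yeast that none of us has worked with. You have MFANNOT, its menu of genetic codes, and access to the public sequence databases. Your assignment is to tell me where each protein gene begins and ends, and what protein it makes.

Most of you will choose table 3, since it is labelled as the yeast mitochondrial code. But with that setting, MFANNOT can open a gene at AUA and put its 5′ end in the wrong place. That most likely comes from table 3 assigning AUA to methionine. Table 4, the mold code, assigns it to isoleucine.

So run every genome twice, once with each table, and do the same for the curated S. cerevisiae reference. Leave the output unedited. Line up the core genes with curated homologs and write down the first codon and its position in each run. A shift can be tiny or large, and it can go either way.

Now you have three possibilities. If the table 3 starts match the homologs, and table 3 is your organism's code, keep that annotation. If both runs get a gene wrong, changing tables has not helped, and you should examine that gene for a start or intron miscall. And if table 3 gives AUA where table 4 gives the conserved AUG, your first move is to try the start and end coordinates from table 4.

On that third branch, remember this above all: you still translate in the organism's own code. Extract the coding sequences, join the exons, and for S. uvarum translate with table 3. Otherwise every CUN threonine turns into leucine, and every AUA methionine into isoleucine.

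What about our unfamiliar yeast? One option is to let Codetta infer its code. Should CUN come out as threonine, use table 3, noting that it is only an approximate fit if AUA as methionine is unsupported. If not, use table 4, and that run's proteins need no retranslation.

Even table 4 can leave genes cut short, or greatly extended by intron errors or readthroughs. Correct those manually, and hand in the boundaries that the homologs support, translated in each yeast's own code.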